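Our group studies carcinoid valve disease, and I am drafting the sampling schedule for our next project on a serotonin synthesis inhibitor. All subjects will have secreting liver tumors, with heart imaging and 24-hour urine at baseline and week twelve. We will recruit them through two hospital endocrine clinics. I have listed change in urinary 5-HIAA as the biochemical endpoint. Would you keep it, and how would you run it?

Yes, I would keep it. The endpoint becomes doubtful in mouse liver tumor models, where 5-HIAA may hardly rise despite right valve remodeling, possibly because serotonin takes another metabolic route. In that setting I would use the log of the serotonin-to-creatinine ratio in a full day's urine, after checking both markers locally, since results differ from lab to lab. You are recruiting clinic patients, in whom 5-HIAA is the main urinary metabolite and the established measure.

1. Ask participants to avoid bananas, walnuts, pineapple and other serotonin-rich foods for about three days before and during collection.
2. Record their medicines, especially somatostatin analogues, and keep doses stable where clinically possible.
3. Supply containers with the preservative your laboratory specifies. Participants should discard the first morning void, then save everything through the next morning's first void.
4. Check completeness using volume and creatinine, and send both visits to the same laboratory.
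5. Express 5-HIAA in mg per 24 hours and calculate each person's percentage change as 100 × (week twelve − baseline) ÷ baseline.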